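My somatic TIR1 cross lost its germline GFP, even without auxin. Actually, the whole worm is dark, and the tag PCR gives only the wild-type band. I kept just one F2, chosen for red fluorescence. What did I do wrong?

You most likely picked an F2 that didn't inherit the tagged allele. Red fluorescence only reports TIR1, and a quarter of F2s lack an unlinked tag, or more among red ones if the loci are linked. Degradation wouldn't remove the tag's PCR band. If the TIR1 strain was the mother, you may instead have picked self progeny.

1. Check the old F1 and F2 plates for green worms, even if starved. Any that are both red and green can save you a new cross.
2. Otherwise, cross TIR1 males to tagged hermaphrodites and pick red F1 hermaphrodites, which must be cross progeny.
3. Single about 24 F2s that are both red and green. About one in nine will be doubly homozygous if the loci are unlinked. If GFP is too dim to pick by, single 40 to 50 red ones. Close linkage will require more.
4. Let them lay, then genotype both loci, with each parent strain and a heterozygote as controls. You want the insertion bands without the wild-type bands.
5. Confirm that at least 20 F3s are all red and green, then keep and freeze two independent lines.

If a PCR-confirmed line looks dim in the soma without auxin, that is basal degradation, and TIR1(F79G) with 5-Ph-IAA usually reduces it.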